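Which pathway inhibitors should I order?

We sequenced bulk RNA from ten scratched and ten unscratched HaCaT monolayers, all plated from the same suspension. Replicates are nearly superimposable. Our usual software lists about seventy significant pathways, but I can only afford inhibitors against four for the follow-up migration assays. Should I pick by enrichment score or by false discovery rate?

Verify the list before buying anything. With replicates that similar, signal-to-noise scores grow with read count. If your software runs sample-permuting GSEA, a few abundant responders can make irrelevant pathways significant, because shuffling erases their extreme scores.

Check edgeR dispersions (about 0.01 or less is worrying) and boxplot the scores in 1,000-gene bins ordered by count. If they keep fanning out past a few tens of reads, rerun all expressed genes through preranked GSEA with signed scores and classic weighting. That ignores gene correlation, so choose four survivors that camera also supports.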